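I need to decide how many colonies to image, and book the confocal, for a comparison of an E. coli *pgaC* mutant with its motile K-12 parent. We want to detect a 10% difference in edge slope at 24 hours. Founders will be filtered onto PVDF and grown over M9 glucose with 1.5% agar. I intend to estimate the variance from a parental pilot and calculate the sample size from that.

This calculation treats the pilot's scatter as unavoidable. Yet one source of scatter is supposedly being suppressed by a material that my specimens won't be touching. When a control measure is cut off from what it should control, the resulting noise looks intrinsic, and one ends up paying for it in replicates.

Here the filter keeps the cells off the stiff agar, and they remain free to move by flagella. The pilot colonies will be asymmetric and variable, so edge slope will depend on which side I measure. I'd book extra sessions and still be averaging shapes that have no single radial profile.

Strain construction has to come before the booking, then. Hard agar doesn't immobilize E. coli on a filter, whereas deleting *fliC* gives reproducible, axially symmetric colonies, even with *flu* and *fimA* intact. I'll make the ΔfliC parent and put the *pgaC* deletion into it. I don't know how far the variance will fall, so I can't guess the sample size yet. I'll confirm symmetry at 24 hours, estimate slope variance from independent ΔfliC cultures, and book the microscope on that figure.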